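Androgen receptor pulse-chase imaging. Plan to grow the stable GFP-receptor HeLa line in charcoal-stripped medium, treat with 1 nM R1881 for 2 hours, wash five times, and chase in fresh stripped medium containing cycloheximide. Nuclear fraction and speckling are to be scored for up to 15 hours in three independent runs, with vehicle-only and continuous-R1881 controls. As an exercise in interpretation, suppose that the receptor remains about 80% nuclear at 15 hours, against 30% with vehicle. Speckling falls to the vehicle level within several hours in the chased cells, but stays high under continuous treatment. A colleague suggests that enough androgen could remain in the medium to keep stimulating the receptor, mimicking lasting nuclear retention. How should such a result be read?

Start by following the R1881. Five washes should dilute the free ligand by many orders of magnitude, but some stays in cells and can return to the medium, where it is poorly metabolised. As a rough estimate, 100,000 cells each releasing 100,000 molecules into 1 mL would give about 20 pM, below the receptor's subnanomolar dissociation constant.

Your speckling readout tests whether that remainder matters. Speckling reports agonist-bound receptor, and it falls to baseline in the chase while persisting under continuous treatment. Enough carryover to sustain comparable stimulation should have sustained speckling too. Trace occupancy could favour nuclear localisation without visible speckles, but holding 80% of the receptor there with only occasional binding would itself require slow return to the cytoplasm.

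Next, follow the receptor. Cycloheximide prevents replacement, so you are watching the pre-existing pool. Selective degradation in the cytoplasm could raise the nuclear fraction, but matching this result from a 30% baseline would mean losing roughly 90% of the cytoplasmic signal. That would be obvious in your total intensities and, provided the controls also receive cycloheximide, should affect vehicle cells too.

I would read the result as lasting nuclear retention after the speckled, agonist-driven state has subsided, with continued stimulation from the medium an unlikely explanation. Under these chase conditions, localisation reverses much more slowly than speckling. That does not show that the receptor remains transcriptionally active or that every molecule is ligand-free, nor does it distinguish slow export from repeated re-import.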